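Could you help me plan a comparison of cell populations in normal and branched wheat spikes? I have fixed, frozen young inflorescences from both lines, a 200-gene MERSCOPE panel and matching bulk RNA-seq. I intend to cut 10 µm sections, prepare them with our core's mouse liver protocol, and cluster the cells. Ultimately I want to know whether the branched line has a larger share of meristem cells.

Your proportions depend on keeping enough good replicates, so first drop any requirement that sections become transparent. Wheat can stay visible and still perform well, and that requirement might leave you nothing to cluster.

Treat both lines alike. Capture unstained DAPI-channel images at 10×, photobleach for 3–8 hours in 70% ethanol, and confirm at matching settings that autofluorescence has faded. Hybridize, embed, and limit proteinase K clearing to one day at 47 °C. Keep slides in protease-free clearing buffer at 37 °C for the one to four days until imaging. Reassess autofluorescence that day and give bright slides 3 extra hours of bleaching. Stain with DAPI and PolyT, then run those showing lowered background and well-defined nuclei. Nobody has established a numerical limit, so retain the images for calibration.

Before clustering, check marker positions. Roughly a hundred transcripts per filtered cell, blanks well below 1%, and a Spearman correlation with bulk around two-thirds are loose, panel-dependent guides.

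Then cluster both lines together and compare meristem fractions per plant in matched regions. Mount extra sections, because uneven transcript capture can masquerade as a difference in cell types.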